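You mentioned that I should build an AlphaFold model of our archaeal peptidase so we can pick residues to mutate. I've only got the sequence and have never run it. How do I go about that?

First search the AlphaFold Database by UniProt accession or sequence, because your protein may already be there. If not, the easiest route is AlphaFold Server, which is free for non-commercial work and runs in a browser.

- Sign in with a Google account and paste in your sequence, leaving out tags and any signal peptide.
- Try several copy numbers if relatives form oligomers, since yours may assemble differently, and add the likely metal if it's a metallopeptidase. Submit with the defaults, and expect results within minutes to an hour.
- Download the results and open the top model in ChimeraX or PyMOL.
- Check the confidence scores. A pLDDT above 90 is good for choosing side chains, while below 70 calls for caution. Low PAE between domains means their arrangement is credible, and ipTM above 0.8 supports an interface. A predicted oligomer is still only a candidate, so measure the native mass, for example by SEC-MALS, before designing interface mutations.

ColabFold is a good alternative if you want more control over the settings.

To pick residues, submit the model to Foldseek and superimpose a characterised relative, ideally with an inhibitor bound. MEROPS lists the catalytic residues for each family. Choose five to ten conserved positions in or around the active site and start with alanine substitutions, including a catalytic residue as your inactive control. Avoid buried hydrophobics and glycines, which often just spoil folding. If a propeptide covers the site, rerun without it, keeping track of the numbering.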